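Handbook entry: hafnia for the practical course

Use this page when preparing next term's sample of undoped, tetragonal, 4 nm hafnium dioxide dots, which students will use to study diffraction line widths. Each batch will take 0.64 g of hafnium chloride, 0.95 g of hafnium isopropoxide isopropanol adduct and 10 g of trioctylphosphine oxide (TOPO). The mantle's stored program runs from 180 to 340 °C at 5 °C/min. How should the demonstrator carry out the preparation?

1. Premix and seal the powders in a glovebox, since moisture attacks them.
2. Vacuum-degas the TOPO for an hour at 120 °C, then heat it alone to 340 °C under argon. Ramping with the powders present gives monoclinic rods.
3. Add the powders against flowing argon while stirring vigorously. This gives the dots. Use a hood and shield against flammable, corrosive vapors.
4. Try two hours, taking aliquots because the ideal duration is unsettled. Cool to 80 °C, wash with acetone and centrifuge.
5. Check for the tetragonal pattern by X-ray diffraction, since high-resolution electron imaging can turn dots monoclinic.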